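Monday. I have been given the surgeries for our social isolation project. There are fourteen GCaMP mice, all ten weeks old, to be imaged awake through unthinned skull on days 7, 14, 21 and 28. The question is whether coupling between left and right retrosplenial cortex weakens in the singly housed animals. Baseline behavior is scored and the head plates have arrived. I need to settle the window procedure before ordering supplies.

The usual first choice would be cyanoacrylate under glass. But it sets whether I am ready or not, and some drying flaws emerge only when nothing can be done. One over left retrosplenial cortex would make the matching right side useless too.

What I need is time to fix mistakes, so I will order NOA61, an optical adhesive that hardens under UV.

Once the plate is glued to dry bone, I will wait ten minutes. Then come a small central drop, bubble removal, the coverslip, and topping up through the side gaps. The decisive step is at the microscope, where the last bubble must go before the lamp comes on. With the eyes covered, I will cure at 310–330 nm for two to five minutes, timed beforehand on a spare drop.

Should I clear the bone? No, urea with detergent would probably cloud before day 28, and EDTA is unlikely to reveal more vessels.

Not every lab finds the same advantage, so I will photograph the first windows immediately and weekly, tracking blocked area and vessel visibility.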